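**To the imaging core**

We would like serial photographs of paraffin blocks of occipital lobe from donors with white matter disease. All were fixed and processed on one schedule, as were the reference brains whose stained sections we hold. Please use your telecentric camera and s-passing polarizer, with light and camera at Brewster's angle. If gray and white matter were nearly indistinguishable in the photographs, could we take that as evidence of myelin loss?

**Reply**

Uneven fixation would be most readers' first alternative explanation, but your shared schedule makes that unlikely.

The difficulty is that you would be interpreting an absence of contrast in a picture made from surface glare. Such pictures mainly document how a face was finished, and the glare probably drowns out light from the substance itself. Different materials can then look alike however much they differ.

On our rig, the knife-marked wax would supply the glare. Even healthy gray and white matter are poorly separated at exact Brewster alignment, so the result you describe would not establish myelin loss, and you might report disease in normal tissue.

We suggest tuning on a reference block with both tissues exposed. We would keep the polarizer and camera as they are, raise the light a few degrees and aim it down, which restores contrast. The evidence for this is qualitative and gives no standard offset, so we would compare several on the same face. Too large a shift shows buried tissue, which could itself blur your boundary. We would fix the light at the best contrast with negligible show-through, leaving some knife lines, and use it for every donor. Please assign gray and white by anatomy, since lighting alone can reverse their brightness, and confirm any remaining loss of contrast with a myelin stain on matching sections.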